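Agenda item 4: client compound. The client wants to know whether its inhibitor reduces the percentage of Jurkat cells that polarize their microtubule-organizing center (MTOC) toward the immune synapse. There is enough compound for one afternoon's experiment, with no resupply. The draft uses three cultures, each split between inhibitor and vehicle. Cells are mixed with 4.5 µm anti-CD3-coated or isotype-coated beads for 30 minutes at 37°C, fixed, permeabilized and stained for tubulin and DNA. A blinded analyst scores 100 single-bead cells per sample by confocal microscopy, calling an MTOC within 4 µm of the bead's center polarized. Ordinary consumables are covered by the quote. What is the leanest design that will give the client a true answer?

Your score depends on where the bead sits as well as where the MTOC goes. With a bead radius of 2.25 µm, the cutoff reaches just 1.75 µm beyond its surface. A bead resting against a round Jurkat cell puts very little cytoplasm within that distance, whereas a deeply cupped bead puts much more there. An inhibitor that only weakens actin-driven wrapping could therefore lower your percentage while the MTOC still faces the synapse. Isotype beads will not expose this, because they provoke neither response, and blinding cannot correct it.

So far this assumes that the cup stays open. If it closes, the bead is inside the cell, and neither its distance nor its direction from the MTOC tells you about a surface synapse. Could your analyst recognize that? Tubulin and DNA do not define the membrane, so probably not reliably. Even perfect exclusion could leave different subsets of cells in the two arms if the inhibitor altered uptake.

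Whether closure is rare or routine is something only an experiment can reveal. Jurkat cells tend to swallow anti-CD3 beads readily, although the evidence is qualitative and the scoring error is unmeasured. An antibody against the bead coating, applied before permeabilization, would show it by leaving enclosed beads dark. With one afternoon's compound, it is simpler to offer a surface they cannot swallow.

Because engulfment risks a false answer, stimulate your three split cultures on flat anti-CD3-coated glass. Collect z-stacks, score blind for an MTOC centered at the contact surface, and compare within cultures. As the inhibitor might also change spreading, report MTOC height relative to cell height.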